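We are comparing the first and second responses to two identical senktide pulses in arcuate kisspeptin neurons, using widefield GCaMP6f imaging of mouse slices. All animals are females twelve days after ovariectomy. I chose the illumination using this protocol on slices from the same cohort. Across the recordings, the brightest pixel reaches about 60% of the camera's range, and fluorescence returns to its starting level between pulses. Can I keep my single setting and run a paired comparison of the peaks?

Yes, keep your setting and use the paired comparison. Illumination becomes a concern when it is chosen on intact tissue and carried over to gonadectomized tissue, where these neurons can be severalfold brighter at rest and may saturate the camera when stimulated. Your animals all share one hormonal state, and you set the light on that same kind of tissue. Your brightest responses also fit comfortably within the camera's range.

For each cell, subtract background and take F0 as the mean fluorescence over an event-free period before each pulse. Calculate (F − F0)/F0 and find the peak within a window of the same length after each application. Because fluorescence recovers between pulses, the two responses have comparable denominators.

Subtract the first peak from the second for each cell. Average these differences within each slice and then within each mouse, and test the mouse averages against zero. A mixed model with cells nested in slices and animals would also work. Report the mean change with its confidence interval, and plot each animal's pair of values.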